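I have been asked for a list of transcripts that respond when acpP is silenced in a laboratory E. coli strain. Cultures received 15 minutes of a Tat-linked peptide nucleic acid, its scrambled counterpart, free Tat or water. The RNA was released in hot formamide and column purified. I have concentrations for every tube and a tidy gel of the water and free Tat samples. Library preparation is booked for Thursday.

My list will only mean something if extraction treated all groups alike, and that gel omits the two I most need. After Tat-PNA exposure, hot formamide can markedly shift the apparent sizes of 23S and 16S rRNA, and columns don't cure it. Free Tat doesn't reveal the problem.

Before making libraries, I'll run 80 ng of every sample on 6% polyacrylamide with 7 M urea and stain with SYBR Gold. If the conjugate lanes are displaced, I'll treat fresh cultures and halve them. One half gets formamide. The other gets RNAprotect, pelleting and 5 minutes at room temperature in TE (pH 8.0) with 0.5 mg/mL lysozyme, then 3.5 volumes of RLT. Both go through miRNeasy columns at 60% ethanol.

If targeting and scrambled samples both shift, and only with formamide, I'll blame extraction and redo every group with lysozyme. This behavior is known from one Salmonella strain, and I can't say whether it alters read counts. Still, I would rather move Thursday's booking than confound treatment with a preparation artifact.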